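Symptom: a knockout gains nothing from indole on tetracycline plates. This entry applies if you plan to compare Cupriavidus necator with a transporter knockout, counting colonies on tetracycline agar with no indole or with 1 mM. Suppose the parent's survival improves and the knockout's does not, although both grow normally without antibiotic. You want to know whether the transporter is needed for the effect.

**Consider the dose first.** In Pseudomonas aeruginosa on ampicillin agar, mutants missing the efflux genes mexB or oprM lose protection at one indole concentration and keep it at another. That has not been established for your species and drug, but if it carries over, 1 mM alone could falsely implicate the transporter.

**Run this check.** Set tetracycline for each strain so that counts fall strongly and similarly but remain countable. Spot dilutions of both on agar with 0, 0.25, 1 and 2 mM indole, with and without tetracycline, enclosing each concentration separately. Lower the range if indole alone harms growth. Once colonies are countable, divide the count with drug by the count without it at each concentration. Confirm that indole raises the parent's fraction.

**Decide from the knockout's fractions.** A reproducible rise above its indole-free value at any dose means that the transporter is not strictly required. Otherwise, try 0.05, 0.1 and 0.5 mM. Declare a requirement within this range only if these also fail and restoring the gene recovers protection.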